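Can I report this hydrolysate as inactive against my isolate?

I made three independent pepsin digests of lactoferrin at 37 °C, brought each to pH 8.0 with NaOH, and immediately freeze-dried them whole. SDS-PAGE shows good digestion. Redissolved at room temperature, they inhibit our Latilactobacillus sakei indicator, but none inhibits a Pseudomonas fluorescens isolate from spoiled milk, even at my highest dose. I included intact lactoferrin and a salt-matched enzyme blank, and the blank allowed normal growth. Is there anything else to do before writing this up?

Best answer: Results like these commonly arise because bacterial species differ widely in their sensitivity to lactoferrin digests. A preparation that inhibits L. sakei can do little or nothing to another organism.

A misleadingly weak result is a concern when pepsin has been stopped by heating, typically at 80 °C for 15 minutes. The whole digest can lose much of its activity that way, even though lactoferricin itself is heat tolerant. Your samples went from 37 °C to pH 8.0, which inactivates pepsin, and then straight to the freeze-dryer. There was no heat treatment to cause that loss.

Go ahead and report the minimum inhibitory concentration as greater than your highest tested dose, expressed as starting protein. State the medium, incubation conditions and inhibition endpoint. Include the gel, the blank, the intact protein result and the indicator result, which shows that the preparations were active. Limit the conclusion to this isolate under these conditions. You have no reason to remake the digests.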